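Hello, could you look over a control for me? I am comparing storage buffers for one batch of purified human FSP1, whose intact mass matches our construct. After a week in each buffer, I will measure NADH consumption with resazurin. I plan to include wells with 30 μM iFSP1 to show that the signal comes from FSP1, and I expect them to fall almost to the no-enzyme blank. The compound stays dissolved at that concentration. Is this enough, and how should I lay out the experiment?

Your control is suitable, and you can proceed as planned. A dose of 30 μM causes trouble when someone expects purified mouse FSP1 to resist it. The mouse enzyme is also substantially inhibited in this assay, so telling species apart calls for paired titrations and a dose near 2 μM. You have a single, confirmed human protein and simply want to switch it off. Your dose is roughly a hundred times its expected IC50, which serves that purpose well.

1. For each storage buffer, prepare replicate wells containing enzyme with solvent, enzyme with 30 μM iFSP1, and no enzyme.
2. Keep enzyme, NADH, resazurin and DMSO concentrations constant, and match buffer carryover in the blanks.
3. Measure initial linear rates and subtract the corresponding blank.
4. Confirm that the inhibited wells retain only a few percent of the solvent rate. If much more remains, check the inhibitor stock and background reactions.
5. Compare buffers by expressing each solvent rate as a percentage of its value before storage.

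You do not need a mouse reference or a low-dose well.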